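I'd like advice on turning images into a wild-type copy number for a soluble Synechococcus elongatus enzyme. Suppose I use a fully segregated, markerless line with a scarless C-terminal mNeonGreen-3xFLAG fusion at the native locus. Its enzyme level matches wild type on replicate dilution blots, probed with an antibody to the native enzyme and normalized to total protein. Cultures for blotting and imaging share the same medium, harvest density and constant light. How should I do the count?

You can use the standard conversion. The usual concern with this tag in S. elongatus under constant light is that certain proteins, including Prk and Gap2, drop to about half their normal amount. That is why an untested line gets a tentative doubling. The blots you describe settle the matter for your enzyme, since they put its tagged-to-wild-type ratio near one under your imaging conditions.

1. Image independent tagged cultures alongside untagged cells, using identical settings.

2. Correct for camera background and uneven illumination, and then sum the signal within each cell.

3. Subtract the autofluorescence of untagged cells of similar size.

4. Divide by the signal per molecule from an mNeonGreen standard of known copy number, imaged in the same way.

5. Average within each culture and then across cultures. Include the calibration error and the spread among blots in your interval.

Doubling here would overstate the enzyme about twofold. Report the calibrated mean, with no adjustment for the tag, as your wild-type estimate.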